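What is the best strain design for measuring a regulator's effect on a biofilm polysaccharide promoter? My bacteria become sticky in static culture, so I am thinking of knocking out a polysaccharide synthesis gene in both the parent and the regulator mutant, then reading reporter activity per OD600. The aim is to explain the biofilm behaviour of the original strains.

**Best answer:** Run the parent and regulator mutant both with and without that knockout, together, under the conditions that produce your phenotype.

A matched knockout can still alter the answer. The known example is LitR in static, calcium-supplemented *Vibrio fischeri* ES114. Its removal raises sypA reporter activity around twofold in strains missing sypQ, and very little in strains that have it. Other systems have to be checked individually.

For each background, divide mutant activity by parent activity, using biological replicates. If the ratios match closely and your samples included films and clumps, keep the knockout for that promoter and condition.

If they differ, show both for now. The intact pair is sticky, so it isn't automatically accurate. I would try the following, although it isn't a validated fix: collect all four cultures completely, including wall growth, lyse mechanically, confirm breakage, and normalise to total protein.

A gap that disappears probably came from the routine assay, so use the whole-culture result. If the gap remains with recovery, lysis and normalisation verified, use the intact result.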